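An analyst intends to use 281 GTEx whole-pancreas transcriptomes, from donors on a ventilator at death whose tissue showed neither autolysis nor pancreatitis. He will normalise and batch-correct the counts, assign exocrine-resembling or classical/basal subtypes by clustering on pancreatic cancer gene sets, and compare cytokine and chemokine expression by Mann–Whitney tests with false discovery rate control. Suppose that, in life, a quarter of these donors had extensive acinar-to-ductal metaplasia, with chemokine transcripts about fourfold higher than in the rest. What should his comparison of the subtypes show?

About 70 donors would have extensive metaplasia and about 211 would not. Metaplasia lowers digestive enzyme transcripts and raises ductal and epithelial ones, which is largely the contrast between the exocrine-resembling and classical/basal gene sets. Clustering should therefore place most affected donors in the classical/basal group.

Warm ischaemia could interfere by inducing stress genes and depleting exocrine transcripts. To erase the result, however, it would have to override a broad change in tissue identity or raise chemokines severalfold preferentially in unaffected donors. Ventilated donors generally remain perfused until close to recovery and have short ischaemic times, and excluding autolysis removes the worst-preserved tissue. Residual variation should add scatter, but is unlikely to dominate a fourfold difference. Recorded ischaemic time and RNA integrity allow a simple check.

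Imperfect assignment is another concern, because tumour gene sets were not designed for normal pancreas. Yet even if only 70% of the classical/basal group had metaplasia, against 10% of the other group, mean chemokine levels would be about 3.1 and 1.3 times baseline. That roughly 2.4-fold difference should remain readily detectable with these numbers.

The comparison should therefore show significantly higher chemokine expression in a classical/basal group comprising roughly a quarter of the donors. The affected transcripts should pass false discovery rate control comfortably, with differences approaching fourfold if assignment is clean and nearer two- to threefold if it is mixed. Other cytokines need not all follow, and the subtype label would reflect metaplasia without implying cancer.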